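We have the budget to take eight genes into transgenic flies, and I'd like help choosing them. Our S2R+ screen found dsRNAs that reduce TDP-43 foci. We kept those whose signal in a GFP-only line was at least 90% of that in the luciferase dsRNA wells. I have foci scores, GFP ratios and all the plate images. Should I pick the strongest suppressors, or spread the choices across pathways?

Check the luciferase wells before choosing either way. That dsRNA could reduce GFP through a chance match to a fly gene. Your strongest suppressors might then just make less TDP-43, and their pathways would reflect transgene expression.

1. Search your images for induced wells without dsRNA. Run luciferase dsRNA beside untreated cells and an unrelated control with no 19-nucleotide fly matches, inducing all alike.

2. From independent repeats, estimate c, the luciferase-to-untreated ratio of per-cell GFP, with its confidence interval. Close agreement among all three leaves your shortlist intact. An equal fall with both dsRNAs argues for keeping a dose-matched baseline.

3. If luciferase alone falls, rescale your GFP ratios by c for now. At an illustrative 0.85, your filter admitted losses of nearly a quarter. Remeasure both foci and GFP against the clean control.

4. Choose genes that repeat with non-overlapping dsRNAs and lose less expression than it takes to reduce foci in an inducer titration. Among those, favor strong suppression, and use pathway variety to break ties.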